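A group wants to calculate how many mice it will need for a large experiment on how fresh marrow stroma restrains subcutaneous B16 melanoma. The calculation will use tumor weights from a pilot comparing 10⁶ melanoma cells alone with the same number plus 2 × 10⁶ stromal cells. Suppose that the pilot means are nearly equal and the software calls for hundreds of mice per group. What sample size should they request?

The pilot uses two stromal cells per tumor cell, a ratio at which B16 grows much as it does alone.

Let W(r) be the mean tumor weight at stromal ratio r, with the tumor dose fixed. The effect is D(r) = W(0) − W(r). For standard deviation s, 80% power and a two-sided 5% test, each group needs roughly n = 16s²/D(r)² mice.

If suppression rose with dose, a high ratio would minimize n. In this model it falls: D(0.1) is positive, D(1) is small, and D(2) is near zero. Dividing by the square of D(2) makes n enormous, and says little about the number needed at a working dose.

The input must therefore come from r = 0.1. Because results differ between laboratories, measure it locally. Give 10⁶ melanoma cells with zero, 10⁵ or 2 × 10⁶ stromal cells from one preparation, and weigh the tumors at about two weeks. If W(0.1) is below both W(0) and W(2), the pattern holds, and the group should base its request on D(0.1).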